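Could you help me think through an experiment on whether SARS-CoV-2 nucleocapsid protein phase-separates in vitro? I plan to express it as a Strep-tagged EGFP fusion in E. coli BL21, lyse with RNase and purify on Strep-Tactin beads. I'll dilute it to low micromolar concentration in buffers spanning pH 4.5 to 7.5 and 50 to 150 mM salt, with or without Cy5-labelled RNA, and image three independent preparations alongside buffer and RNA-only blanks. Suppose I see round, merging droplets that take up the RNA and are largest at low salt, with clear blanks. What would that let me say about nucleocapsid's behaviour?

Round droplets that merge indicate a liquid-like phase, and clear blanks exclude the buffer or RNA alone as the source. The question is how much of that behaviour belongs to nucleocapsid.

EGFP is bulky and can dimerise, so it could add contacts between molecules. Its dissociation constant is roughly 100 µM, however, so only a few percent would pair through the tag at your concentrations. It could contribute more inside a dense droplet and shift the phase boundary, but EGFP is very soluble and does not ordinarily condense at low micromolar levels. Nucleocapsid already dimerises and has long disordered regions and multiple basic RNA-binding surfaces. RNA uptake and larger droplets at low salt fit those electrostatic interactions, so the tag is an unlikely explanation.

Nucleocapsid can also retain bacterial RNA fragments despite RNase treatment. A little could promote droplets in wells without added RNA, which matters if you want to claim that no RNA is needed, but does not undermine condensation with RNA. An A260/A280 ratio well above roughly 0.6 would flag this.

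At the acidic end, EGFP is strongly quenched and may begin to unfold. Use transmitted light or Cy5 there so that dim droplets are not scored as absent, and give most weight to results near neutral pH.

You could reasonably conclude that nucleocapsid, assayed as an EGFP fusion, undergoes liquid-liquid phase separation in vitro, forming condensates that recruit RNA and are favoured by low salt, consistent with electrostatic interactions. Droplets at pH 7.5 and 150 mM salt would extend that to roughly physiological buffer conditions. Untagged protein would be useful for exact concentration thresholds, but the qualitative conclusion stands. A role in genome packaging or in infected cells would need separate evidence.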